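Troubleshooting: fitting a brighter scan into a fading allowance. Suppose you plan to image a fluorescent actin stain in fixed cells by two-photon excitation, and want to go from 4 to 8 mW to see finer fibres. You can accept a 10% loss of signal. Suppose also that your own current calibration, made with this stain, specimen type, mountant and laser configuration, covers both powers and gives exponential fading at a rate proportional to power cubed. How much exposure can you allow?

Simply halving the exposure because the power has doubled would overshoot your allowance. On your calibration, doubling power makes fading eight times faster, so half the exposure still delivers four times the bleaching dose.

A cubic estimate deserves suspicion when it has been taken from another dye. Fixed, DAPI-stained cultured cells in hard-set antifade are an example. At 590 nm and 2.5–10.5 mW, with 200 fs pulses at 80 MHz and a 1.3 NA objective, their fading speeds up about 3–9 times when power triples. Predicting 27 times there can lead to unnecessarily dim images.

Your exponent comes from your own stain, mountant and laser settings, and both powers lie inside the calibrated range. The behaviour of DAPI gives you no reason to soften it or repeat the calibration. Use it as follows.

1. Read the fading rate constant at 4 mW, k, from the calibration. Express it per frame at the dwell time and pixel spacing you intend to use.
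2. Calculate the rate at 8 mW as k × (8/4)³, which is 8k.
3. Write the fraction remaining after n frames as exp(−8kn).
4. Set that fraction to 0.90 and solve. The limit is n = −ln(0.90)/(8k), or about 0.105/(8k). This is one eighth of the exposure allowed at 4 mW.
5. Round down to a whole number of frames, and subtract any frames you will spend focusing at that power. If the result is less than one frame, shorten the dwell time in proportion.
6. Set the detector gain on a neighbouring field so that bright fibres do not clip, then move to a fresh field for the acquisition.

Plan with the cubic relationship, and limit the 8 mW scan to one eighth of your permitted 4 mW exposure.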